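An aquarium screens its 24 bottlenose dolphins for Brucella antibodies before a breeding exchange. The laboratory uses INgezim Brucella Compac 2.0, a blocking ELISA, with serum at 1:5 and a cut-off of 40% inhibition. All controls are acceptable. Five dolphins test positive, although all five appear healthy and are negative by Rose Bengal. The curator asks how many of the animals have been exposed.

1. The usual approach is to accept the livestock settings and report five exposed dolphins. Why does that risk overcounting?

Concentrated dolphin serum can inhibit this assay without Brucella exposure, probably through nonspecific or cross-reactive blocking. At 1:5, roughly one unexposed dolphin in four or five reads positive, which could explain every reactor here.

2. What should the laboratory do next?

It should retest at 1:20 by combining 5 µL serum with 95 µL diluent, calculate 100 × (1 − sample optical density / negative control optical density), and retain the 40% threshold. False positives persist at 1:10, and true positives begin disappearing at 1:40. Any remaining reactor needs follow-up, because Rose Bengal can miss infection.

3. How secure is that setting?

It is provisional, with limited evidence on weak or early responses. To verify it, run culture-confirmed sera and dozens of established negatives in duplicate at all four dilutions. The negatives need previous negative serology, no wild contact and no compatible illness. Choose the most sensitive dilution that produces no false positives.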